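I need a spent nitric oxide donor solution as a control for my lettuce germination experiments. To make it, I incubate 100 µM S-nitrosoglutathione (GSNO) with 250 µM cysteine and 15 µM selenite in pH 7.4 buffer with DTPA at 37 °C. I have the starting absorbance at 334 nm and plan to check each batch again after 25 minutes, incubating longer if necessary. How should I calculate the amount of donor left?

Dividing the final absorbance by the initial one is customary, but here it counts secondary products as leftover donor. Your GSNO may be spent in roughly five minutes, yet those products can later make it seem that half remains, even after subtracting A500.

Scan one batch before the additions and every 30 seconds afterward. With A = A334 − A500, calculate A_min/A_start. If the signal climbs again, that ratio is an upper limit on the fraction left. Call the batch spent when its 334 nm band disappears, and set your incubation time accordingly.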